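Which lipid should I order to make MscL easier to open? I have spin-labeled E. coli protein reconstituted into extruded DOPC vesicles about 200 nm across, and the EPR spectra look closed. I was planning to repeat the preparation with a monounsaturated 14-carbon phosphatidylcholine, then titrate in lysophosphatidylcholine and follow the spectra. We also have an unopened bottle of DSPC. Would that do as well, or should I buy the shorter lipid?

Buy the shorter lipid and carry on with your plan. MscL flattens as it opens, so a thinner fluid bilayer lowers the energetic cost of opening.

That argument can fail in scaffold-bound nanodiscs. There, DSPC assembled far below its melting point can favor expanded MscL while thinner lipids leave it closed, perhaps because too few lipids must cover a fixed area. Your channels are in 200 nm vesicles, which have no protein belt fixing their area, so ordinary bilayer reasoning applies. At room temperature, DSPC would give you a thick, gel-phase membrane.

Reconstitute with the short lipid in its fluid phase, and prepare DOPC vesicles alongside it at the same protein-to-lipid ratio. Remove detergent thoroughly and record baseline spectra. Then add lysophosphatidylcholine to both in matching increments, plotting the spectral change against its mole fraction.

Thinning alone may not open the pore, so a largely closed baseline is no reason to stop. If you need to establish conduction or compare opening thresholds, follow up with patch clamp.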